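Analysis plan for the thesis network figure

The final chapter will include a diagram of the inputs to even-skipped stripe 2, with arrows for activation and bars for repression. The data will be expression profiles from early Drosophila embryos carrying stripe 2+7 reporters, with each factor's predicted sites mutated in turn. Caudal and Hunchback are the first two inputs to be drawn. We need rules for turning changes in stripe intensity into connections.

Each profile reflects both what a mutation removes and what it releases. In this reporter, the sequences at predicted Caudal sites block Hunchback repression. Mutating them abolishes stripe 2, mutating Hunchback sites slightly weakens it, and mutating both brings it back. Single mutants would thus yield two arrows and omit a bar.

Before drawing either input, we will compare the wild type, both singles and the double at one insertion site. We will infer blocking if the Hunchback-site mutation restores the lost stripe without increasing it in the otherwise intact enhancer. Both conditions matter, since removing ordinary repression can also rescue. Other required sites will be paired with sites for repressors present in the same cells, and marked only as required until their role is clear.

Why do these sequences block Hunchback? The mechanism is unknown, and Caudal protein is not established as the blocker. That affects the label, but the connection can be drawn regardless. When both conditions hold, we will draw a bar from Hunchback to stripe 2, itself barred by a node named "sequences at predicted Caudal sites".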